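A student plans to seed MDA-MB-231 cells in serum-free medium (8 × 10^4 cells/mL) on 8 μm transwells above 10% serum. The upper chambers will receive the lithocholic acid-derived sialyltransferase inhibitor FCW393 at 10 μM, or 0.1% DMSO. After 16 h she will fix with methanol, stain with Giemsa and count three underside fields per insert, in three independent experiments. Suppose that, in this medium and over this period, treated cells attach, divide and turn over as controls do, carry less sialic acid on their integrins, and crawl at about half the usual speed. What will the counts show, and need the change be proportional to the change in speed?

Underside counts depend on how many cells are available and how readily each crosses. Toxicity could lower the count, but treated cells attach, divide and die as controls do under these very conditions, so cell loss cannot explain a difference. Slower crawling means that fewer will reach a pore and pass through within 16 hours.

Crossing is a threshold event, however. If controls mostly cross early, slower cells can partly catch up, whereas if controls only just manage it in time, halving speed may cut the count by much more than half. The FCW393 inserts will therefore show fewer cells, reflecting reduced migration, but the count need not be half the control value.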